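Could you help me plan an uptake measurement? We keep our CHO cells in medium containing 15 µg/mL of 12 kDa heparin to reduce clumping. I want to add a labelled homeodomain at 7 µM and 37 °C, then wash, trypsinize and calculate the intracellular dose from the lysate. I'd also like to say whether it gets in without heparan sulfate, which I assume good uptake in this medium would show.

Good uptake wouldn't show that, and your supplement could be inflating the number. At your protein concentration and temperature, heparin below 25 µg/mL boosts recovery of one heparan sulfate-dependent cationic protein from CHO cells, by up to fivefold. Above 50 µg/mL it inhibits. Low doses suppress a different cationic peptide, so I wouldn't guess your direction from proteins per chain.

Wash the cells into heparin-free medium and add back 0, 3, 10, 15, 28, 84 and 100 µg/mL. Increase that if you see no inhibition. Your blocking control should be a dose that lowers uptake and lies above any rise.

If 15 µg/mL gives more signal than zero, quench the surface fluorescence and check by confocal microscopy that the surplus is inside before calling it intracellular.

Next, still without heparin, compare untreated cells with cells exposed to heparinases I–III at 0.1 U/mL for 1 h at 37 °C. Use that pair for your heparan sulfate statement, and report the dose both with and without your supplement.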